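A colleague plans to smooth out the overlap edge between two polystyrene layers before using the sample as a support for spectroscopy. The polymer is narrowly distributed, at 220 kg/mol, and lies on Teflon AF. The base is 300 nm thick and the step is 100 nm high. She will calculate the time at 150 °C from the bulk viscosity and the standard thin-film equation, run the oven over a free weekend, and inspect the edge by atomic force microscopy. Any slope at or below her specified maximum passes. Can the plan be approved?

The standard equation assumes that the melt does not slide at the substrate, whereas polystyrene does slip on Teflon AF, even in slow levelling. Chains this long have a slip length b near 350 nm. The shallow-step approximation gives a speed-up of 1 + 3b/h₀, where h₀ is the base thickness plus half the step height. With h₀ = 350 nm, her edge should relax roughly four times faster than she calculates.

That would matter if she needed to stop at a particular slope, or wanted a viscosity from the final shape. For such a measurement, she would anneal an identical film on silicon alongside, take the ratio of surface tension to viscosity from it, and fit only b on the coated sample.

Her requirement, however, is just an upper limit on slope. Slip only hastens flattening, so a time that is sufficient without slip is also sufficient with it. An extra sample would not change her decision, and the oven is free. Approve the plan with the annealing time she intends to use.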